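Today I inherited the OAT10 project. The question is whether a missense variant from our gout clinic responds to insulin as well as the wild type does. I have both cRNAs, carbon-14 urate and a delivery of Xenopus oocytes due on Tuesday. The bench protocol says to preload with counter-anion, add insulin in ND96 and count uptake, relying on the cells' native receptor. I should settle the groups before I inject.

The bath needs changing before anything else. ND96 carries 2 mM K⁺, which can mute the native insulin response so much that both proteins would look unregulated. I'll make 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. Preloaded cells go into this for half an hour with insulin (50 nM to 1 μM), then an hour with tracer at 25°C. A time course will tell me whether that stays linear.

I also want a matching ND96 set, with separate water-injected and untreated groups for each solution. URAT1, also preloaded, can be my nonresponder, and I'll blot phospho-Akt before believing any negative.

What would count as a defective variant? A smaller fold change won't settle it, because losing K⁺ might simply lift the variant's baseline more. I'll subtract background and put the gain, S − B, beside the ratio, S/B, where S is stimulated and B is basal uptake.

No kidney sees potassium-free fluid, so I can't translate either number into an effect in patients.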